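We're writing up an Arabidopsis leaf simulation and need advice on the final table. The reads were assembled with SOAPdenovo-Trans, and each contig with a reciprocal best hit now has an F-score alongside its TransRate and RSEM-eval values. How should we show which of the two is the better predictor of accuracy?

The standard table gives one Spearman correlation per tool, but this hides the influence of accurate, redundant contigs that score lowest because longer contigs absorb their reads. Those rows alone can settle which tool comes first.

Give your table two lines. In the first, correlate both scores with F over every matched contig. In the second, keep only contigs above TransRate's minimum and above zero in RSEM-eval. Publish both, with counts and paired bootstrap intervals for the differences. Should the order reverse, write that the ranking hinges on bottom-scored contigs.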